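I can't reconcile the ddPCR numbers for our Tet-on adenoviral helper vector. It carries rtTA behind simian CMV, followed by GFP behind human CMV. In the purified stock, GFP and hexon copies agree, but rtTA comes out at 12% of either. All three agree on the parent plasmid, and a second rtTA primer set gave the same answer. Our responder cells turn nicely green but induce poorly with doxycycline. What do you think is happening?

I think your ddPCR is right, and about 88% of the genomes have lost rtTA. Simian and human CMV promoters share stretches of sequence, so in the same orientation they can recombine during amplification. That removes rtTA and leaves a hybrid promoter driving GFP, which explains green cells that induce poorly. The plasmid control and second primer set make an assay problem unlikely.

To confirm it, PCR from just upstream of simian CMV into GFP, using the plasmid, your earliest harvest and the purified stock, and sequence the products. Short templates amplify preferentially, so rely on ddPCR for proportions.

- A product shortened by roughly the rtTA cassette, with a simian/human promoter junction, confirms recombination.
- A junction elsewhere suggests another deletion, possibly enriched because abundant rtTA burdens producer cells. A weaker promoter should help with that.
- If you get only the full-length product, move the primers outward and consider contamination with another GFP adenovirus. Sequencing the viral DNA would identify it, and a fresh rescue would fix it.

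I'd rebuild as a single rtTA-2A-GFP or rtTA-IRES-GFP cassette, which removes the repeat and makes green a much better indicator of rtTA. The 2A version is usually brighter, while the IRES leaves rtTA unmodified. If you need separate cassettes, put rtTA under EF1α or PGK and use different polyA signals. Avoid pairing CAG with CMV, as they share the enhancer.

To keep working meanwhile, pick 10 to 20 plaques from the earliest harvest and screen for an rtTA:hexon ratio near one, since fluorescence won't distinguish them. Plaque-purify a good clone again, amplify minimally and recheck each prep, because the deletion can return. Compensating with the present stock would take about eight times the dose, with the attendant toxicity.

While those plaques grow, transfect the parent plasmid into your responders and compare no doxycycline with 1 µg/mL for 24 to 48 hours. Good induction tells you the rest of the system is ready.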